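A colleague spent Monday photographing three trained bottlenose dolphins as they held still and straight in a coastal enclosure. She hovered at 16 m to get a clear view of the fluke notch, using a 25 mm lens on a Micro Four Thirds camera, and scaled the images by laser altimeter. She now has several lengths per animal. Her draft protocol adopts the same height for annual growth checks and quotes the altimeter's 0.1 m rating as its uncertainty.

I would repeat the session at about 45 m before adopting this protocol. Over water, tilt and faulty readings can make effective height error 0.3–0.4 m. At 16 m that puts roughly 2% error into length, more than marking or posture contributes for straight dolphins. Flying at 40–50 m should make lengths two to three times as precise while leaving mean accuracy similar. Support for that ratio is limited, so she should compare the scatter from separate hovers over a known length at both heights, and report that uncertainty.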